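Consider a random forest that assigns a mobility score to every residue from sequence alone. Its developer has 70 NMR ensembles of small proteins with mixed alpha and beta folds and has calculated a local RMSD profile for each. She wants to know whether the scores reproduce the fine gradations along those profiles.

Correlating scores with RMSD, the usual test, rewards simple loop recognition. To see why, write RMSD = m(class) + e, where m is the secondary structure class mean and e is the remainder. Loops are less constrained, so m is usually highest for coil. Then cov(score, RMSD) = cov(score, m) + cov(score, e), which can be positive when the last term is zero.

We must therefore measure what class alone achieves. Rank predicted coil > strand > helix, calculate each protein's Spearman difference d = ρ(forest) − ρ(rule), and require significantly positive differences by a Wilcoxon signed-rank test.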